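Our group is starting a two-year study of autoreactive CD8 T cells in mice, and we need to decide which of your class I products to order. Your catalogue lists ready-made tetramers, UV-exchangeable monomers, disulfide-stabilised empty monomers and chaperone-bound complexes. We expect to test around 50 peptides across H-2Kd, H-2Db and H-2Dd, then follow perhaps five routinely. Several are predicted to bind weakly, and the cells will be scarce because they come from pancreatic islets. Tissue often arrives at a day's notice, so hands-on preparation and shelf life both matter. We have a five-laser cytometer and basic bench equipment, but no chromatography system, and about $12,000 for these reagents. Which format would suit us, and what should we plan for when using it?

I'd order biotinylated, disulfide-stabilised empty monomers for the screen, then ready-made tetramers for your five routine specificities. Empty monomers load by simply adding peptide, need no chromatography, and leave no placeholder to compete with weak binders. Confirm availability and validation for each allele before ordering, and check your strain: NOD mice express Kd and Db, but not Dd.

UV-exchangeable monomers are a good fallback for any missing allele, but need a 365 nm lamp, and weak binders can give poor yields. Chaperone-bound complexes suit large libraries, although removing the chaperone adds work. Dd releases the chaperone TAPBPR slowly, so in that format you would need to load overnight at 4 °C, wash and confirm its removal on a gel, which is tight at a day's notice. Ready-made tetramers for all 50 would probably exceed your budget.

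I'd plan on the following:

- Reserve roughly $5,000 for monomers and streptavidin, $2,500 for peptides and $4,500 for routine tetramers and repeats. These are allocations, so get a quote, and pilot each allele with a known epitope before buying in bulk.
- Keep single-use aliquots of the disulfide-stabilised monomers at -80 °C. Load with about 100 µM peptide for 30 to 60 minutes, then add fluorescent streptavidin stepwise, to one per four monomers. This fits easily within a day's notice.
- Store tetramers dark at 4 °C and never freeze PE or APC conjugates. Stable ones usually last months, so stagger orders. Make weak binders fresh, keep them in excess peptide, and stain them separately where possible, since free peptide can cross-load other tetramers.
- Give each specificity two colours to reduce false positives. Six fluorophores cover 15 peptides per sample. Prioritise candidates using spleen or draining nodes to spare islets.
- Pretreat cells with 50 nM dasatinib for 30 minutes at 37 °C to improve low-affinity staining. Include viability dye, a dump channel and an irrelevant tetramer, and check that your digestion preserves CD8.

Before committing to the final five, compare each against a conventionally refolded tetramer. If one is too unstable to stock, continue loading it fresh, or try an anchor-improved peptide after confirming that the same cells recognise it.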